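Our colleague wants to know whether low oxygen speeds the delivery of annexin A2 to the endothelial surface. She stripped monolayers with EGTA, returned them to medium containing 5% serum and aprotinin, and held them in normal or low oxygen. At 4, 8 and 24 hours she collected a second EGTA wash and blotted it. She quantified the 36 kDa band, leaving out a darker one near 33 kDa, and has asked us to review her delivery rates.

The usual approach is to block plasmin and treat the 36 kDa band as the surface pool, but that band counts only the protein that escaped cleavage. Serum-containing cultures can also have a chymotrypsin-like activity that produces much of the 33 kDa form. Its fragment nearly coincides with plasmin's, and inhibiting either enzyme leaves the other at work. Her rates therefore mix delivery with clipping, and a change in clipping could pass for an oxygen effect. She should repeat the experiment as follows.

1. Strip the cells with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C.
2. Return them to their usual medium, already containing both 30 µM chymostatin and 0.66 µM α2-antiplasmin, for up to 24 hours. This is the change that matters most. Chymostatin decays in water, so add it fresh.
3. At each oxygen level, include untreated and single-inhibitor wells. Test unstripped cells separately, since plasmin contributes more visibly after stripping.
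4. Elute with EGTA and probe with a C-terminal antibody, separating 30–36 kDa well. Lysate of stripped cells marks the full-length position.
5. Inspect the fragments before quantifying. A band that merely moves or sharpens points to a remaining protease. Fit rates only when signal below 36 kDa is very faint.
6. Assay the serum and supplement with a chromogenic chymotrypsin substrate, taking even low activity seriously.
7. Clear the medium at 2,000×g for 5 minutes, pellet membranes at 17,000×g for 30 minutes, and blot them. Plasmin inhibitors, including this pair, can increase release of membrane-bound annexin A2, which could distort her rates.

Support for this procedure is qualitative and comes from one endothelial line. The chymotrypsin-like enzyme is unidentified and only presumed to come from serum, so she should repeat the inhibitor comparison whenever her cells, medium or serum lot change.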